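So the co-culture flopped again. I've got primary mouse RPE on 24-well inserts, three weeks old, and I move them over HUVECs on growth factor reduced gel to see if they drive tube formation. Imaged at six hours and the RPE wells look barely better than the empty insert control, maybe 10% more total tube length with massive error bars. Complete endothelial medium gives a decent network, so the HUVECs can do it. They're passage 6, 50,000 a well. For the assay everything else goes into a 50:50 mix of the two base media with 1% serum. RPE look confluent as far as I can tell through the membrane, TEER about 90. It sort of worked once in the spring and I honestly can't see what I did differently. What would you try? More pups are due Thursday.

I suspect six hours is too short for such a small monolayer to condition the well. Let the RPE condition your assay mix for 48 hours, with about 500 µL underneath, then spin that basal medium and plate the HUVECs directly in it. Treat empty inserts identically.

Run triplicates, including assay mix with 25 ng/mL VEGF. If VEGF fails too, use passage 2 to 4 HUVECs, starved for three hours, and try 30,000 a well if background is high. Keep the gel lot and thickness constant, and image fixed positions.

If only the RPE medium fails, check it with a mouse VEGF ELISA and concentrate it if low, or try spheroid sprouting.

Start conditioning your current inserts now, and seed Thursday's cells densely without passaging, since a TEER of 90 is modest.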